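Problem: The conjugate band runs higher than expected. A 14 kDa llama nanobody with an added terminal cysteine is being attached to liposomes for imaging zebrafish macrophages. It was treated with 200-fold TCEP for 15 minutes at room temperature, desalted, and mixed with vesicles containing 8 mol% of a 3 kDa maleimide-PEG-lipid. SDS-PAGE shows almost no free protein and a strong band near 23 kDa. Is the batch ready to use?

Likely cause: TCEP has opened the nanobody's buried disulfide, giving the maleimides three thiols to capture. Divide the mass gained by the lipid mass: (23 − 14) / 3 suggests three anchors. One anchor would give 17 kDa. Do not write off the gap as odd PEG migration, even though coupling looks complete.

Remedy: Reduce fresh protein with 200-fold TCEP for only 5 minutes at room temperature, or 15 minutes on ice, and spin desalt immediately. Couple to liposomes containing 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid. Going down to 1–2% maleimide can leave half or more of the protein uncoupled.

Confirmation: Run cysteine-quenched, undialyzed samples beside free nanobody and the original batch. If the 23 kDa band gives way to a lighter conjugate with milder reduction, over-reduction is the likely explanation. Choose conditions that give mostly 17 kDa product and little free protein.

Gel counts are estimates, and harm to binding is unproven. Test receptor-positive and receptor-negative cells, including competition with free nanobody, before imaging.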